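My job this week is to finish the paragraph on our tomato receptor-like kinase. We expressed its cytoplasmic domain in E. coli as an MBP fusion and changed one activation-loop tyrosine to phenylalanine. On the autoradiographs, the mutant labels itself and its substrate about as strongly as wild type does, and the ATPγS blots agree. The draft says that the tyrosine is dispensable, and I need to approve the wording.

A fusion's activity reflects the mutation and the tag together. MBP might be propping up a mutant that would fail with GST, even if wild type works with both. Our two readouts share one construct, so neither would reveal this. Evidence for such reversals is slim, but I can test ours. I'll purify both fusions of wild type, mutant and dead kinase together, including cleaved, tag-free portions, then compare background-corrected mutant-to-wild-type rates using equimolar enzyme in the linear range. If activity survives throughout, I'll write "tolerated in vitro." If formats disagree, I'll write "construct-dependent."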